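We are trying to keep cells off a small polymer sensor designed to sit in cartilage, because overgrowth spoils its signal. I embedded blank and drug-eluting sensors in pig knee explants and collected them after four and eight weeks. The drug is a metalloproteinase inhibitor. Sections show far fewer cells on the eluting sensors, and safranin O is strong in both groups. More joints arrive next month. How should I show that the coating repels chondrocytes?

What stands out is that your drug inhibits matrix breakdown in cartilage kept for weeks. Such tissue tends to shed its surface film, the lamina splendens, apparently setting chondrocytes free. Your sensors might be cleaner because fewer cells escaped, which may not help in a joint with other cell sources. Safranin O cannot settle this, since it, like collagen II staining, can remain strong while the surface peels.

I would proceed as follows.

1. Fix some of next month's explants immediately to establish cutting damage. Take vertical sections that include the articular surface, and have a colleague mask all labels.

2. Rate that surface from end to end wherever you count cells. This matters most. Give 0 if smooth, 1 if the film is gone, 2 for moderate superficial erosion, and 3 if the surface is wholly lost.

3. Rate sensor coverage on the same section. No cells earns 0, one to four earns 1, five to nineteen earns 2, and confluence earns 3. Save the actual counts and record cells spreading over the cartilage.

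4. List any cells inside the polymer separately. Pores well below a chondrocyte's 10–20 µm diameter probably exclude them regardless of coating.

5. Plot erosion and coverage by coating and week, with one point per explant. Compare coatings at similar erosion within each week, and also without adjustment, since the drug may change erosion.

6. Use scanning electron microscopy to look for delamination and exiting cells. Add a collagen I stain to see whether the overgrowth is becoming fibroblast-like.

Cleaner sensors beside smoother cartilage point to protection. Cleaner sensors at equal erosion better support repulsion, although reduced proliferation or survival could also explain them. If the grades hardly overlap, this experiment cannot establish your claim.

The erosion link is an association from cattle tissue, other groups' findings are mixed, and the matched comparison is unproven. See whether it holds across several of your pigs.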